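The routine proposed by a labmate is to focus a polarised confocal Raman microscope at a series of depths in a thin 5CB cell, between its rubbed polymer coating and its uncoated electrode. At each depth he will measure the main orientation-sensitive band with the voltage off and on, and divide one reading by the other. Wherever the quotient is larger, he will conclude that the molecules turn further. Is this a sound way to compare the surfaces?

The routine assumes that collection efficiency cancels in each quotient. It would do so if it were the same in both field states, but switching changes it. In a 6 µm 5CB cell with rubbed PMMA, driven at 10 V, this makes the raw quotient much larger at the polymer than towards the bare electrode, and normalisation removes most of the gap.

He should widen the spectral window to include 5CB's 625 cm⁻¹ band, which does not vary with in-plane polarisation. With polarisation along the rubbing, he should divide the 1605 cm⁻¹ intensity S by this reference N in each spectrum, then form R = (S_off/N_off)/(S_on/N_on). The size of the effect is unsettled for other coatings, thicknesses and lower voltages, so he should also plot N_off/N_on against depth for his own cell. Raw quotients are comparable only where that factor is equal.

I would approve the plan with this change, using repeated readings at resolved depths inside the liquid crystal. Only a gap in R larger than the noise should be called different reorientation.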